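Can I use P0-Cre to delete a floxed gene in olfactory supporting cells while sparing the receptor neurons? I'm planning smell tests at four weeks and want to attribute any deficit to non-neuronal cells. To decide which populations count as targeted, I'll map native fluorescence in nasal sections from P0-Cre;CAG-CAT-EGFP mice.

**Best answer:** You could wrongly declare the neurons untouched and misassign the deficit. Native EGFP misses P0-Cre-labelled receptor neurons that amplified ROSA26-lacZ staining exposes. The mechanism is unresolved.

Add that cross and co-stain four-week sections for OMP and tyramide-amplified β-galactosidase, surveying many patches against Cre-negative controls. Not all labs see the same thing, so compare native and amplified GFP yourself. An early ubiquitous Cre control won't validate later recombination, which needs testing at that stage. If neurons label, treat them as potentially targeted and test your gene's deletion in them directly.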